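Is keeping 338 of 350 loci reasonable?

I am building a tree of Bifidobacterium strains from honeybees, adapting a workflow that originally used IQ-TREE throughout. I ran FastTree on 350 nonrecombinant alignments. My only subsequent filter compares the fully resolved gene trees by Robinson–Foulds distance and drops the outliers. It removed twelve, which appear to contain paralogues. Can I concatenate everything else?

Most people would inspect the rejected genes and concatenate the rest, and that is the right course here.

A high pass rate after a move to FastTree deserves suspicion when loci are chosen by mean branch support. FastTree's SH-like numbers sit well above IQ-TREE's SH-aLRT numbers, even on a common scale, so reusing the old threshold can practically switch that kind of filter off. One would then return to IQ-TREE in fast mode or recalibrate against it.

Your filter never reads those numbers. Robinson–Foulds distance counts the splits found in one tree but not the other, and because you compared fully resolved trees, support did not enter through branch collapsing either. An outlier screen is also meant to remove only unusual loci, so keeping most of them is unsurprising. You have no support threshold to adjust.

Join the 338 alignments by strain name, run IQ-TREE with model selection, and take the best tree from several independent searches. State that FastTree produced the screening trees, and describe the distance criterion that excluded the twelve.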